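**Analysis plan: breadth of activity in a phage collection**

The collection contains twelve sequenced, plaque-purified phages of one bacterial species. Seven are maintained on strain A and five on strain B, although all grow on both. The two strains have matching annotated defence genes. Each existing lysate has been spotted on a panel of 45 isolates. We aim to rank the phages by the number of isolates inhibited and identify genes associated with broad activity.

The lysates come from two different strains, so phage genotype is confounded with propagation host. The producing strain alone can move spot-test coverage severalfold, potentially from around a tenth of a panel to seven tenths. We will therefore treat the existing ranking as provisional and use the phage and host combination as the unit of analysis.

1. **Stocks.** Every phage will be grown on both A and B, giving 24 separately recorded stocks. Matching restriction-modification annotations do not remove this need, because they say nothing about enzyme activity.
2. **Scoring.** Stocks will be adjusted to equal titre and spotted side by side in triplicate. Zones will be recorded as clear, turbid or absent, with coverage reported both with and without turbid zones.
3. **Comparison.** We will calculate Dice similarity as 2c/(a+b), where a and b count the isolates inhibited by each stock and c counts those shared. Rankings and gene associations will use only stocks from the same host.
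4. **Prediction.** Any missing stock will be forecast from the shifts in other phages grown on both hosts. Without usable pairs, its interval will span severalfold change.
5. **Discordant pairs.** These will be retested after CsCl purification to exclude soluble inhibitors, and sequenced to detect mutations or contaminating prophages. Pure stocks with identical genomes can still differ and will not be pooled.
6. **Replication.** We will plate dilutions and calculate efficiency of plating as the titre on each test isolate divided by that on a common reference strain.
7. **Reversibility.** Each discordant stock will be passaged through the other host. A range that follows the latest host will be interpreted as non-genetic. Any claim of methylation will require comparing modifications in native phage DNA.

We assume no fixed multiplier, since the evidence for large shifts is narrow and rests on concentrated spots. Isolates lacking the receptor should remain resistant to both stocks.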